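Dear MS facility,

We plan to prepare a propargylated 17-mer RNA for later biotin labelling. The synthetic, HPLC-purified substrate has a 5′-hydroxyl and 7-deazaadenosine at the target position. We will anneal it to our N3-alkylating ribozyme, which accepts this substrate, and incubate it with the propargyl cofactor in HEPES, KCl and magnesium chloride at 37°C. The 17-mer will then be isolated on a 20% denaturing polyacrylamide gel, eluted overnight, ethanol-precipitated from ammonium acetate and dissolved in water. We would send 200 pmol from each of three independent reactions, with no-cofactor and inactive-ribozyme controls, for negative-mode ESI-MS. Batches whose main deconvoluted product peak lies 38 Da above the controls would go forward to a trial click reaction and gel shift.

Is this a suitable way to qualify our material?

Let me check the expected mass first. Replacing a hydrogen with a propargyl group adds C3H2, or about 38.02 Da. Alkylation at N3 can leave the base positively charged, which might suggest a shift of 39, but the ion must then lose an extra proton to reach the same negative charge. Ordinary deconvolution should still return 38. The 5′-hydroxyl and deaza substitution are present in the controls too, so neither affects the difference.

The obvious impostor is potassium, which adds about 37.96 Da when it replaces a proton. Routine spectra of an RNA this size would not distinguish that from propargylation, and the reaction contains KCl. However, the denaturing gel and ammonium acetate precipitation should remove most of it, and both controls pass through the same salts and workup. I see no good reason why one small modification, or exposure to cofactor, would make a potassium adduct dominant only in the active reaction. Residual adducts should appear as satellites across the samples, whereas you require the main peak to move. Potassium also could not support the subsequent click reaction.

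I would next worry about losing the modified base during overnight elution, since N3-alkylated adenosines can have weakened glycosidic bonds. Here the target is 7-deazaadenosine, which strongly resists depurination, and substantial degradation of any kind would give a different mass. The gel may not separate product from unreacted 17-mer, but the spectrometer will, and 200 pmol should be ample. Intact mass cannot locate the modification or prove that the alkyne is reactive. Still, the inactive ribozyme tests for uncatalysed alkylation, and the trial click and gel shift directly test the property you need for biotin labelling.

I would go ahead as planned. I am fairly confident that the risk of accepting the wrong material is low, because a dominant shift absent from both matched controls, followed by a successful click, would be hard to explain without a usable propargyl group on the RNA.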